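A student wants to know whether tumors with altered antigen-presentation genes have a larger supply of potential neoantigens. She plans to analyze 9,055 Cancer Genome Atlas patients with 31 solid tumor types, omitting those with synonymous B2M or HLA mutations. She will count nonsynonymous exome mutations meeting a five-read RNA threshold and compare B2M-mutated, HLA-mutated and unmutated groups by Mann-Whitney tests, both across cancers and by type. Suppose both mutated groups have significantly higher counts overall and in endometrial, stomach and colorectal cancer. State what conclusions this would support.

The student's question is descriptive: do tumors with these alterations carry more potential neoantigens? Expressed nonsynonymous mutations are a reasonable proxy for that supply, although only a minority yield presented peptides.

The main concern is hypermutation. Endometrial, stomach and colorectal cancers all include microsatellite-unstable tumors, and some are POLE-mutant. These often carry roughly ten or more times the usual burden and have more chances to hit B2M or HLA, including at coding repeats. Testing by cancer type does not separate them from stable tumors, so they could explain much or even all of the association. That would explain why the mutated groups have more candidates, however, without making the difference false. It would undermine only a claim that the association is independent of instability or reflects immune selection.

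Two smaller biases arise from the counting. The defining mutation can add to its own tumor's total, but one or two mutations are negligible against likely differences of hundreds. Omitting synonymous carriers removes some high-burden tumors from the comparison group, but probably too few to shift its ranks much.

The result would support the conclusion that B2M-mutated and HLA-mutated tumors have more expressed nonsynonymous mutations, and hence a larger supply of potential neoantigens, overall and in those three cancers. It would not establish that this holds in every cancer type, that the peptides are presented, or that immune escape caused or followed the higher burden. Those last claims would require stratifying by microsatellite and POLE status and comparing hit rates with a burden-adjusted background.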